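An immunologist would expect a chaperone mutant that can't bind its folded partner to be a safe blank. But plentiful TN6, a mutant of TAPBPR, still helps MHC-I immune proteins reach the cell surface, probably by acting before they finish folding. I take from this that "inactive" needs testing under the conditions of use.

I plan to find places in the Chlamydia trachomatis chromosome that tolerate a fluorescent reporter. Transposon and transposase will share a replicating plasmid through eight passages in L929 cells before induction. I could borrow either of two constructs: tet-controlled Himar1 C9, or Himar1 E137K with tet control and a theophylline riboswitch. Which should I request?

My own blank is the uninduced period, when any leftover activity has generations to do damage. Repressed transposase matches TN6, and potency and time match its abundance, although only the pattern is shared. C9 is tempting, at about 50 times wild-type activity in E. coli against 20 for E137K. In Chlamydia, however, it can leave no lasting transformants, probably because it transposes early. I might wrongly blame my reporter.

The best enzyme is the most active one that I can keep in the strain. For a short expansion on a temperature-sensitive plasmid I'd try C9. Here I'll request the doubly controlled E137K, compare it with empty vector over eight selective passages, and then look for chromosomal junctions with and without induction.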